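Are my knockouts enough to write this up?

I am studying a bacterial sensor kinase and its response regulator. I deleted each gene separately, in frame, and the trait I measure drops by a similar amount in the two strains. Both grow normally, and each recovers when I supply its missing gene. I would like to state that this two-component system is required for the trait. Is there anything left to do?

Writing "required" now could credit the system with a trait that cells manage perfectly well without it. Each of your strains still has half of the pair. A stranded kinase may phosphorylate other regulators, and a stranded regulator may be activated by other donors with no kinase to turn it off. Either could cause your defect. Adding back the gene restores function and reunites the partners at once, so rescue is expected either way. Normal growth and in-frame junctions do not settle it.

The deciding strain is one that lacks both genes.

1. Make an unmarked, in-frame double deletion that leaves no functional domains.
2. Complement it with both genes, and each single with its missing gene, at near-native expression. Put empty vector in the wild type and all three mutants.
3. Assay everything together, comparing the double directly with the wild type and each single. Decide beforehand how large a defect would matter.
4. Base your claim on the double. A defect rescued by both genes means the system is needed for normal levels of the trait. A confidence interval that excludes a meaningful defect means it is dispensable in your conditions, although redundancy or a role elsewhere remains possible. A nonsignificant difference alone is inconclusive.
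5. If only the singles are impaired, put each gene back into the double by itself. A returning defect implicates the lone protein, and a phosphorylation-site variant tests whether phosphotransfer is involved. Check partner and neighbouring gene expression for overexpression or construction artefacts.
6. If you profile transcripts, take the candidate regulon from the double versus the wild type. Changes found only in singles may be side effects.

Evidence for this problem is thin, its frequency is unknown, and cross-talk is only a proposed explanation, so let your own double decide. Until then, write that losing either gene impairs the trait.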